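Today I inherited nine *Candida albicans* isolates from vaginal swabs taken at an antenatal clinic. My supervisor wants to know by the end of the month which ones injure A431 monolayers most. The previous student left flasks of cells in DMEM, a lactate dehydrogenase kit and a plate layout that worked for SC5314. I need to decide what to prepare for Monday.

Ordinarily I would infect in the cells' own DMEM, minus serum, but most vaginal isolates make few hyphae there and may cause no repeatable injury. SC5314 filaments regardless, so it would falsely reassure me.

I will therefore prepare serum-free, phenol red-free RPMI-1640 for both wells and inocula. It supports filamentation, and one yeast per 100 cells for 24 hours should separate the isolates. The evidence is limited, so I will first check three of them for hyphae and consistent release above uninfected wells. If only SC5314 registers, I will doubt the conditions first.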